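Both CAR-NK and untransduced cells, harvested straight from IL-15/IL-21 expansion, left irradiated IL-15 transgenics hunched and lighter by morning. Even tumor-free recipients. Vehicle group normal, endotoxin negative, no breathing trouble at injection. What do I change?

Rest the cells without cytokines before transfer. My best bet is acute cytokine toxicity from highly activated NK cells entering an irradiated, IL-15-rich host. Your controls argue against the CAR or tumor, and overnight is too fast for GVHD.

I would make these changes, in order:

1. Wash and reseed the cells in serum-containing medium without cytokines or fresh feeders for the final two to four days, starting with 48 hours. This lets activation and IFN-gamma release subside, and host IL-15 sustains them after transfer. Grow spare cells and confirm that CD69 falls while viability and killing hold, especially for the CAR product, which may respond differently.
2. Wash three times in a large volume of PBS to remove cytokines, serum and debris. Aim for over 90% viability, filter through 40 µm mesh and inject within 30 minutes.
3. Until you know this donor's rested cells are tolerated, start with 2 to 3 million cells, or a third of your current dose if that is lower. Then work up to a single full dose, since splitting can reduce engraftment.
4. Leave about four days after irradiation, or omit it. IL-15 transgenics often support NK cells without conditioning, and about 1 Gy is a sensible start if a scid-based strain needs it.

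To separate the causes, use one untransduced batch in three tumor-free mice per group. Compare washed fresh cells, rested cells and fresh cells without irradiation at the same reduced dose, plus cell-free supernatant from a suspension prepared the old way. Illness from supernatant means carryover, rescue by resting implicates activation, and rescue without irradiation implicates conditioning. If all stay well, washing and dose reduction were enough. Save plasma at 6 and 24 hours for human IFN-gamma and TNF and mouse IL-6.

If rested cells still cause illness, try the full four days or another donor. Also test for mycoplasma and culture the product, since endotoxin testing misses many contaminants. Get lung and liver histology too, as small emboli can be silent at injection.

Meanwhile, provide warmth, wet food and twice-daily checks, and involve your vet. Agree on endpoints beforehand, typically 15 to 20% weight loss, labored breathing or marked lethargy.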